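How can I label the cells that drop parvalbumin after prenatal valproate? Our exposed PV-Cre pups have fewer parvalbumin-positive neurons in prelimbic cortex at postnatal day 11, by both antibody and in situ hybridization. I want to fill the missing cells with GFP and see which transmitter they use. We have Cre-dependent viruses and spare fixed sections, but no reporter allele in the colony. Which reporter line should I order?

Best answer: You may not need one. Recombination requires only enough Cre protein, which can be present after parvalbumin transcript and protein become undetectable.

First, stain exposed and control sections from your intended injection age for Cre with parvalbumin protein, and separately for Cre with the transcript. For each pup, divide Cre-positive, parvalbumin-negative cells by all Cre-positive cells. Expect a few percent in controls. A higher fraction after valproate, with stable total Cre counts, indicates that the missing cells are still accessible.

If so, inject at that age with a Cre-dependent herpes simplex vector, which labels within about three days. AAV usually takes weeks to peak. Count every GFP cell, then classify it by parvalbumin, GABA and VGLUT1. Discarding parvalbumin-negative cells as leak would remove the very neurons you want. Measure leak in Cre-negative littermates, and check death with apoptosis staining and total neuron counts.

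The evidence is limited to neonatal mice, and nobody knows how long Cre lasts. If yours has already gone, inject earlier or order that reporter.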